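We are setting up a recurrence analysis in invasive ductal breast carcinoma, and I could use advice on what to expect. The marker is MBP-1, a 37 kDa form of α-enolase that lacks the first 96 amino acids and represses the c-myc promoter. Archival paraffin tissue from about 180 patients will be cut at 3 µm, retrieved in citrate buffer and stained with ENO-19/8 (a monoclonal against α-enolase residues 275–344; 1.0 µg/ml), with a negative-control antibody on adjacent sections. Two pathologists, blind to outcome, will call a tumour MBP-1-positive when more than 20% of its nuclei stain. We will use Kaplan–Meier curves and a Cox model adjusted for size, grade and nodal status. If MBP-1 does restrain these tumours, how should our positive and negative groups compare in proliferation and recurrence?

Let's begin with what turns a nucleus brown. The antibody recognises residues 275–344, present in both MBP-1 and full-length α-enolase. Our distinction therefore rests on location: MBP-1 is mainly nuclear, while the much more abundant enolase is mainly cytoplasmic.

Could full-length enolase supply the nuclear signal? Some can enter nuclei, and our negative-control antibody would not reveal that. If MBP-1 were absent altogether, we would expect cytoplasmic staining around mostly pale nuclei, with some nuclear background. To erase or reverse our comparison, that background would have to cross the 20% threshold in a substantial share of tumours lacking MBP-1. Given the proteins' usual distributions, some misclassification is more likely than wholesale replacement of the signal. High enolase also tends to accompany glycolytic, aggressive tumours, so it would more likely weaken a protective association than manufacture one.

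Could strong cytoplasmic staining overlie or obscure nuclei? Our 3 µm sections are thinner than a carcinoma nucleus, which is roughly 8–12 µm across, so many nuclear profiles will have little cytoplasm above or below them. With a clear counterstain, this should be a modest problem.

Poor fixation could also hide the epitope and create false negatives. Here the shared epitope helps us, because cytoplasmic enolase provides an internal staining control. A completely blank tumour deserves a repeat before we call it negative.

If MBP-1 restrains these tumours, we should see lower proliferation in the positive group, measured by Ki-67 or mitotic count, and fewer or later recurrences. Its recurrence-free survival curve should lie higher, with a hazard ratio below one. Adjustment may shrink that association because grade includes mitotic activity, and precision will depend on how many of the 180 patients relapse. We should describe the marker as nuclear MBP-1/α-enolase immunoreactivity. If frozen tissue is available, blotting a few nuclear extracts for the 37 and 48 kDa forms would strengthen the attribution to MBP-1.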